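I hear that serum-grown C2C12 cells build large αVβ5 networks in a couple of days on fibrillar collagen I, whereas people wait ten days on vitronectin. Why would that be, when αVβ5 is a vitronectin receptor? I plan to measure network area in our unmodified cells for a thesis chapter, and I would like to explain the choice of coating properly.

The mechanism is unknown. The coating is the likely reason for the earlier networks, but the two timings don't come from equivalent conditions. Networks may be present on vitronectin well before day ten, and clone differences or β5 overexpression may contribute to the speed on collagen. Overexpression isn't required, however, because collagen gives networks by three days without it.

That is enough to choose a coating. Seed on a very thin layer of fibrillar collagen I in DMEM with 10% serum, and fix at 72 hours. Trace the interconnected, vinculin-negative structures that stain for αV and stonin1. Measure clathrin afterward as a fraction of each traced area, since it covers only about a fifth and would make a poor boundary.

To state that collagen is faster, you would need to plate one batch of your unmodified cells at equal density on both coatings and score the fraction with networks at 24, 48 and 72 hours. Your area measurement doesn't need that claim, so use collagen and write that it yields networks within three days.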